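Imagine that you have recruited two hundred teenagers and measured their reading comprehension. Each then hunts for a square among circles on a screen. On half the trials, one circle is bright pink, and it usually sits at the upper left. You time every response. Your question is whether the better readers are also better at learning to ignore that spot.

You'll want to subtract usual-spot times from other-spot times. But teenagers whom pink grabs hardest have more to suppress, so that score partly measures distractibility. Keep the no-pink trials! Subtract their mean from a separate set of other-spot trials to measure capture, then correlate suppression with reading while controlling for capture.

Next, plot odd-trial against even-trial suppression. A few extreme teenagers can make it look reliable. Flag them using robust bivariate distances, and report reliability and correlations with and without them. Claim a link to learning only if it survives both checks.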